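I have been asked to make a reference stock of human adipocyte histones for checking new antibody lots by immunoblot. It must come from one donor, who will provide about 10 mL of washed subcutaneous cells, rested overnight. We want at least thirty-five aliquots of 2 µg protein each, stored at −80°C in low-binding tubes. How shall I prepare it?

I need 70 µg from a single collection, for a readout that tolerates some unrelated protein. Whenever quantity is tight and purity negotiable, an extra enrichment is a doubtful bargain. It always loses something, and may only remove what would have been harmless or eliminated later.

The word "reference" tempts me to begin with clean nuclei. But the oil can be taken off later, and acid will bring down most nonbasic proteins regardless. Adipocyte nuclear preparations can deliver only a third to a half of the protein that direct extraction does. I don't know why, and the evidence isn't broad, but I might get twenty aliquots and have to change reference donor early.

So I will acidify the whole cells. I'll drain them, add 0.33 M sulfuric acid at a trial ratio of one to one, and Dounce five times immediately. A 10-minute spin at 250 × g will let me remove the oil. I'll resuspend the pellet in its own supernatant, rotate for 2 hours at 4°C, clear for an hour at 100,000 × g, and precipitate with 25% trichloroacetic acid. I expect 80–140 µg by Bradford assay. Since only about 60–70% will be histone, and staining may flatter that figure, I'll label the aliquots by total protein.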